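Dear student,

A yeast geneticist naturally assumes that a gene repressed by glucose does nothing. Yet if it encodes a potent enzyme, growth can still suffer, probably because a few molecules get made and each modifies many targets.

A protein biochemist similarly trusts that destroying a cleavage site prevents cleavage. With the secreted protein GDF15, one cell line produces mature-sized fragments anyway, possibly using another site. Each has mistaken a reduction for an absence.

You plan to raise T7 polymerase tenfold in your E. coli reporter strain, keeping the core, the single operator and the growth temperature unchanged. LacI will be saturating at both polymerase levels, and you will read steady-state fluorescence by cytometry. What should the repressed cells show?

Your plan also leans on an off state, while increasing what lies behind it. Any surviving activity may then grow. LacI is your glucose switch or damaged site, so predicting unchanged darkness would overstate repression.

The analogies cannot give the size, but for these promoters it is known empirically. Expect roughly tenfold more signal above background, which further LacI won't remove. The leak is δx, with x equal to polymerase level divided by the core's activation constant, and δ set by the repressor and operator arrangement.

Measure background without polymerase, titrate LacI until output plateaus, and divide the excess over background by x. Add this δx term to your competitive-binding model, fitting the activation exponent rather than fixing it at one. Then predict the higher polymerase level with the same repression parameters, and check it on a log scale.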